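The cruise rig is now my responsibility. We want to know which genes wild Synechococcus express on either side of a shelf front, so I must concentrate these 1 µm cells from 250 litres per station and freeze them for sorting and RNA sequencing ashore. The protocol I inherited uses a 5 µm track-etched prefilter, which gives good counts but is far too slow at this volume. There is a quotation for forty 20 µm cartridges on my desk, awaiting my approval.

I will not sign yet. Twenty micrometres sounds generous, but fibres catch tiny cells throughout their depth, and even pleated versions could leave me with little over half my Synechococcus. Pleated polypropylene at 35 µm should come nearer to the membrane's almost complete recovery, although that guidance covers few products.

I will get samples and run culture diluted in seawater medium through the assembled rig at cruise flow, replicating both cartridges and membrane. From cytometry, recovery equals (final concentration × final volume) / (initial concentration × initial volume). A cartridge passes if its recovery over the membrane's is about one. Otherwise I try a coarser grade. The winner then faces 250 litres of natural seawater, in case fouling changes things.

Purity will come from sorting quickly into tubes on dry ice. At sea I need a bubble trap ahead of the 0.2 µm hollow fibres, and cells flash-frozen within about 20 minutes of starting. I also need an unprocessed control, since handling can depress photosynthesis and nitrogen transcripts and raise chaperone transcripts.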